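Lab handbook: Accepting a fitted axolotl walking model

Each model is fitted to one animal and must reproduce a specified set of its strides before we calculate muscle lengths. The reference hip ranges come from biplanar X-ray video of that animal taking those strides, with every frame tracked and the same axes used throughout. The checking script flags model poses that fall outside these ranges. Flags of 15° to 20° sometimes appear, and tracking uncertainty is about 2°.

1. Note the reference source. Ranges from a few dissected joints can understate living movement, making modest overshoots inconclusive. Ours record the living animal during the very strides being modelled, so that concern does not arise.
2. Fail any fit that overshoots well beyond tracking uncertainty. A 15° flag marks a pose the animal did not adopt in those strides.
3. Refit with the ranges unchanged, because widening them would conceal fitting error.
4. Confirm frame-by-frame agreement as usual before calculating muscle lengths, since these depend on each pose.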